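How much you find in a place depends on how fast things leave it. Consider bacteria counted inside macrophages while an antibiotic kills everything outside. An isolate that often escapes alive dies in the medium, and its low count gets credited to efficient killing by the macrophages.

Or consider LC3, a marker that the recycling process called autophagy both generates and destroys. In cells already recycling briskly, a stimulating drug can lower it, so an active batch gets rejected. In both cases, an overlooked exit changes the count.

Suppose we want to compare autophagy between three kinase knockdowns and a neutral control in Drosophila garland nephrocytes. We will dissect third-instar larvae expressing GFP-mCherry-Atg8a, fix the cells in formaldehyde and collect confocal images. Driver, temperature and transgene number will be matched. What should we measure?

Again we have one snapshot of a pool with an outflow. The reporter corresponds to the bacteria or the LC3, and lysosomal digestion is its exit. Nephrocytes probably digest it so fast that the most active genotype can look the emptiest, and be ranked last.

We cannot plate what has left, as a microbiologist could, so we measure what remains. Large puncta may be missing and mCherry erratic, so take mean whole-cell GFP, subtract background and normalise to control animals. Read a decrease as more autophagy. Results vary between laboratories, so verify that Tor knockdown dims your cells and Atg5 knockdown brightens them before ranking the kinases.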